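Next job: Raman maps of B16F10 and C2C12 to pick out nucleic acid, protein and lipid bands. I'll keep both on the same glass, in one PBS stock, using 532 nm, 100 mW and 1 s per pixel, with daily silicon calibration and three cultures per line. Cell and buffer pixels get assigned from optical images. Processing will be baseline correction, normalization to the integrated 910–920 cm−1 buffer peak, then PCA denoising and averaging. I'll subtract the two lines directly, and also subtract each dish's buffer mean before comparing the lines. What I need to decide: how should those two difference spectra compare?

The two difference spectra should be essentially identical, with the same nucleic acid, protein and lipid features at the same signs and heights. The buffer-subtracted version may be slightly noisier.

The direct result is B16F10 minus C2C12. The corrected result is that same quantity minus the difference between the two lines' buffer means. With the same glass, PBS stock and acquisition settings, and every spectrum scaled to the same background peak, those buffer means should match, leaving that extra term close to zero.

Could buffer bands survive and pass for cellular ones? To separate the two results, the normalized background would have to differ systematically between the lines' dishes, and nothing here should make it do so. Shared background already cancels in the direct subtraction. Any small residue from cells displacing different amounts of PBS would appear equally in both versions.

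I'll use the direct difference for band assignment and overlay the buffer-subtracted version to show the agreement.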